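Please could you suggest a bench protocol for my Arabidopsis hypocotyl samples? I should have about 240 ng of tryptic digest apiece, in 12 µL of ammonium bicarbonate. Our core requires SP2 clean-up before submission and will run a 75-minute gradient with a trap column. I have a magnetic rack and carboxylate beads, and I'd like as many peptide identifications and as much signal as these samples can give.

The most useful step comes before the beads: add a little mixed-length polyethylene glycol. Although PEG is usually regarded as a contaminant, here it gives more identifications and signal than unprocessed digest, while SP2 alone loses identifications.

1. Make a stock of PEG 200, 400, 600, 3000, 4000 and 8000 in equal parts, totalling 2% in water.
2. Dilute it to 0.05% and 0.5%. Adding 3 µL to your 12 µL gives 0.01% or 0.1%, respectively. Avoid a final 1%, which erases the net identification gain around your input.
3. Add 6 µL of 50 µg/µL beads and 399 µL acetonitrile to bind the peptides.
4. Give two 500 µL acetonitrile washes and two 54 µL elutions in 2% acetonitrile.
5. Include 0.001% PEG 20,000 in every final vial, controls included.

Tell the core that some PEG remains, so they can watch for long-term effects on the instrument. Try both doses on spare digest against plain SP2 and an uncleaned portion. Submit your hypocotyls with the lowest dose that maximises counts and signal at normal peak width.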